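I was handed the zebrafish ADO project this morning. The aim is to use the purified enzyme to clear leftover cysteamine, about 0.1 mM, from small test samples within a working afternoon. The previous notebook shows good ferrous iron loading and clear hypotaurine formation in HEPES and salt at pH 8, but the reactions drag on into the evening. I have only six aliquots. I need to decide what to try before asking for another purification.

More enzyme would work, but would exhaust my supply. I am probably well below KM, where the half-life is 0.693/((kcat/KM)[E]), so I should try raising kcat/KM. For mouse ADO, 55% glycerol does that about sevenfold, seemingly by helping the substrate's amine join its thiolate on the iron. I cannot assume that a fish enzyme responds, so one aliquot goes to finding out.

I will set up 0, 40 and 55% glycerol by volume, counting whatever the aliquot contributes. A token 5% would tell me little. I won't substitute sucrose or PEG-200, or add BSA, since all three inhibit the mouse protein.

Every tube gets 20 mM HEPES at pH 8, 50 mM NaCl and equal ferrous enzyme, and has an enzyme-free partner. The viscous mixtures need thorough mixing and gentle aeration at 25 °C. I will start with fresh 0.1 mM cysteamine and follow early hypotaurine formation, diluting for mass spectrometry and calibrating at each percentage. Whichever level is fastest becomes a fixed part of the protocol.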